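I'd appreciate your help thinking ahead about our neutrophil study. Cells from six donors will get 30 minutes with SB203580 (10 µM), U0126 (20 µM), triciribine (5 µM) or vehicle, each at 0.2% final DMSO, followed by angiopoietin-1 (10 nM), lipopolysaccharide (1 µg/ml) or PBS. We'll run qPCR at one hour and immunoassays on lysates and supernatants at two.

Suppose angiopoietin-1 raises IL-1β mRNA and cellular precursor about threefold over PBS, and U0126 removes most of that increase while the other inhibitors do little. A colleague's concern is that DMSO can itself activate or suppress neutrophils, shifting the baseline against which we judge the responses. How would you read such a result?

DMSO can alter neutrophil behaviour, but every arm of your experiment, including the PBS baseline, receives the same 0.2% for the same time. Any baseline shift is therefore shared, and marked effects generally need concentrations nearer a percent or above. To explain your result, the solvent would have to remove most of the response in the U0126 wells while sparing it in the vehicle, SB203580 and triciribine wells. It might slightly change the overall response size, but it cannot reasonably produce that pattern.

Following IL-1β from transcript to protein raises another possibility, which is that less cellular precursor could reflect cleavage, secretion or leakage from dying cells. However, processing and export would not explain the matching fall in mRNA an hour earlier, and your supernatants let you check for released protein, provided the assay recognises the relevant form. Toxicity would have to be extensive within just two and a half hours, which is unlikely and should show in RNA yield and reference transcripts. Reduced production is the simpler explanation. Your U0126 plus PBS arm will also show whether the drug blocks induction or merely lowers basal expression.

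The remaining limit is inhibitor selectivity. U0126 at 20 µM can also affect MEK5–ERK5, although MEK1/2 is its principal target and much the likelier explanation here. That calls for measured wording, and a chemically distinct MEK inhibitor would firm up the attribution.

I would read the result as angiopoietin-1 inducing IL-1β mRNA and precursor about threefold through a largely U0126-sensitive pathway, most likely MEK–ERK, with no evidence of a major p38 or Akt requirement under these conditions. Your matched vehicle already answers the DMSO concern. Keep the claim to expression and precursor synthesis unless the supernatants also show mature IL-1β, since processing and release are separately controlled.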